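Culturing plant tissue with Agrobacterium is meant to transfer genes into it. Two or three days is customary, but Impatiens buds yield almost nothing in that time. Given six days they transform well, although nobody knows why they need longer.

Prion-infected brain slices are used to test protective drugs. Slices from normal mice take months to lose neurons, so an endpoint adapted from fast slices that overproduce prion protein finds nothing to protect. The biology differs, but both borrowed schedules end too soon.

**Exercise**

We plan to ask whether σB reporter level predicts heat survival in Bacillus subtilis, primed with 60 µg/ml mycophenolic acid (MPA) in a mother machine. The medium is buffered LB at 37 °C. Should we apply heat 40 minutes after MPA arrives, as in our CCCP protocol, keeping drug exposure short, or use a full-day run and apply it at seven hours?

**Solution**

The first option inherits its interval from another treatment, and so risks testing before a slower response develops. MPA priming is like the unfinished gene transfer, and early heat is like the premature drug test. Survival would seem unrelated to a response that had hardly begun.

Choose seven hours. Whereas 40 µM CCCP gives a passing signal, half-maximal at about 20 minutes, MPA gives a lasting one, half-maximal at about 190, probably because it acts indirectly. Seven hours is an extrapolation, so confirm the plateau in a 10-hour MPA-only pilot. Record elongation too, since prolonged depletion could itself affect survival. Score frames from 360 to 410 minutes, minus baseline, and apply heat at 420.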